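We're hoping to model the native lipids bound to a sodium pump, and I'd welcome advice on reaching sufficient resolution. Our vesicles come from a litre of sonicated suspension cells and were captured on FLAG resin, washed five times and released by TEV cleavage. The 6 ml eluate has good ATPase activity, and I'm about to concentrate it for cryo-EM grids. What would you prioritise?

Prioritise image contrast by adding size-exclusion chromatography now. Active, thoroughly washed vesicles may still give images too noisy for refinement, probably from small leftovers that spin filters don't reliably clear. Load 0.5 ml of concentrated eluate onto a cold Superose 6 Increase 10/300 in elution buffer. Take the void fractions, near 8.5–9 ml, which carry your vesicles ahead of those leftovers. Concentrate to roughly 30 µl and vitrify without delay. Experience across proteins is sparse, so confirm the gain against a little untreated eluate, keeping vesicle concentration and ice thickness comparable.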